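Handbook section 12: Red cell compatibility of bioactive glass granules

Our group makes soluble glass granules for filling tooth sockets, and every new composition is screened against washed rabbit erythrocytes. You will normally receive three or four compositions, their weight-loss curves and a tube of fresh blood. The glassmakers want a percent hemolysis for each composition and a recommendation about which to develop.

1. Set up separate triplicates for 1 hour and 24 hours. This matters most, because glass keeps releasing ions, and compositions that seem equally harmless early may differ greatly by morning.
2. Start with 90 mg in 0.9 mL of 1% cells in sterile PBS at 37 °C. This loading is provisional, but keep it uniform so that exposures are comparable.
3. Give each time its own saline control, water-lysed control and cell-free granule blanks, since cells age and granules shed debris.
4. Pellet the cells and respin the supernatant to clear fines. Record A as A541 − A700, less the matching blank.
5. Calculate 100 × (A_sample − A_saline)/(A_water − A_saline) within each time, so that aging is not blamed on the glass.
6. Measure pH, and incubate granules with dilute lysate for 24 hours, because hemoglobin loss can imitate protection.
7. Report both readings and recommend from the later one. Weight loss does not reliably predict lysis.

This practice rests on sparse ceramic evidence, so let your paired readings show whether our glasses behave similarly. Sealed tubes probably overstate damage in a socket.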